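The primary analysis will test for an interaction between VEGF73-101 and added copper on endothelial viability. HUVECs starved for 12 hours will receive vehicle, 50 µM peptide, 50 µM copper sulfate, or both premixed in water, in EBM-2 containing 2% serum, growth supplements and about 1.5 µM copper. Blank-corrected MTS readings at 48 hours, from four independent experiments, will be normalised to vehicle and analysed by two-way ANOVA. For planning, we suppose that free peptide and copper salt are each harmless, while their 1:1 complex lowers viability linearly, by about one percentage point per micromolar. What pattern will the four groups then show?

The obvious expectation is that only the combination will lower viability. Vehicle will be 100% by definition, peptide alone and copper alone will each be near 100%, and the premix, containing up to 50 µM complex, will fall to roughly 50% if binding is close to complete. We will read this as an interaction, because the effect of the peptide depends on whether copper has been added.

The copper already in the medium could undermine that reading if it converted much of the peptide into the toxic complex. The peptide-alone group would then lose viability as well, and the contrast with the combination would shrink. The size of this effect is fixed by stoichiometry, however. With 1:1 binding, 1.5 µM copper can form at most 1.5 µM complex, which leaves at least 97% of the peptide free. On our linear assumption, that costs at most about 1.5 percentage points, and probably less because serum albumin competes for the metal. Such a change is smaller than the usual scatter of an MTS assay. Background copper would matter if it approached the peptide concentration, or if the complex were potent at very low doses, and neither applies here. It adds almost nothing in the combination group, where the 50 µM of peptide caps the amount of complex.

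We will estimate the interaction as the effect of peptide with added copper minus its effect without, and report it with a confidence interval, treating the four experiments as the replicates. Even with the largest possible background contribution, the expected value changes only from about −50 to about −48.5 percentage points, which should be readily detectable. Any significant main effects will be driven by the combination group and will not imply that either agent is toxic alone.

The obvious reading therefore holds. We expect roughly 100% for vehicle, 98–100% for peptide, 100% for copper and 50% for both together, giving a strong interaction.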